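In stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5, hormone-free medium containing 10 µM dexamethasone covers explants with globular embryo-like structures that stall before the cotyledonary stage. Putting inducer throughout the medium can therefore cost a month without yielding plants. Apply it locally in alginate beads instead. Beads give fewer embryos, but these reach the cotyledonary stage and can grow into whole plants.

1. Pipette 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride.
2. Equilibrate the beads for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, at pH 5.8.
3. Equilibrate them in the same medium containing 10 µM dexamethasone. Loading time isn't established, so two hours is a starting guess.
4. Lay young cotyledons or first true leaves on medium without hormones or dexamethasone, and place beads on the upper (adaxial) surface. One bead per explant is a reasonable first try.
5. From about four weeks, count cotyledonary embryos per explant, because counting globular structures favors the treatment that fails. Grow the embryos on, allowing roughly eleven weeks from induction to shoots.

The arrest may reflect competition between embryos or high overall PLT1 and WOX5 levels, but neither explanation is established. Alternatively, prolonged induction may block maturation, with beads acting as a pulse as they run out. Beads work either way, although whether a simple pulse on medium does as well in tomato remains open.

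The advantage of beads is known for one construct in the tomato cultivar Moneyberg+. Beads also yield plants in stable Maor pepper lines, with 1 µM estradiol added to co-induce WIND1, but aren't shown to beat medium there. Freshly transformed tomato can form shoots on dexamethasone medium after estradiol induction of WIND1, though only without kanamycin selection.

To skip beads or work in another system, split matched explants among continuous dexamethasone medium, a seven-day pulse on it, and dexamethasone beads, all at 10 µM, with several plates each. Include solvent-only beads as a control. Count rooted plants per explant. This shows which method works, but not why. Keep continuous medium if it clearly beats the control and neither alternative clearly beats it. Otherwise, choose the better of beads or pulse. If nothing beats the control, check transgene induction.

Dexamethasone medium works for Arabidopsis seedlings, whose roots regenerate with continuous exposure or a five- to seven-day pulse. It yields occasional complete seedlings from lettuce freshly transformed with lettuce PLT1 and WOX5, though how beads compare there isn't established. Medium also suits confirming that a tomato line responds. When you need plants from stable tomato lines, use beads.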